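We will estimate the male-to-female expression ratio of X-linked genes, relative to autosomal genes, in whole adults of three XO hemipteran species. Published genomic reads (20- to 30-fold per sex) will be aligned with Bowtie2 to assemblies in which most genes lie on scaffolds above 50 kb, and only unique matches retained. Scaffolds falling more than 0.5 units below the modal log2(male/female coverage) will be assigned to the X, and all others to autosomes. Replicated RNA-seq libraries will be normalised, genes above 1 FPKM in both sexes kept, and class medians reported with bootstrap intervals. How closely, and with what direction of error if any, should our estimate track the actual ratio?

Because XO males carry one X and females two, X-linked scaffolds should lie one log2 unit below the autosomal mode, with our cutoff halfway between. There is no Y to contribute confusing male reads.

Scaffolds with intermediate coverage could land in the wrong class, which would pull the X and autosomal expression ratios together and exaggerate compensation. For that to matter, a substantial share of the genes in a class would have to be misplaced. At 20- to 30-fold coverage, a 50 kb scaffold receives roughly 10,000 reads of 100 bp per sex, giving counting noise of about 0.02 log2 units. Even with several times that scatter from mapping, it stays well clear of the cutoff. Ambiguous scaffolds will mainly be short, repetitive or misjoined, and should hold a small minority of genes, to which medians are fairly insensitive.

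Dividing by the autosomal median cancels library-wide scaling differences. The expression filter treats both sexes alike and defines the result as applying to genes expressed in both. We will read a ratio near 1 as equalised whole-body expression, one near 0.5 as the uncompensated expectation, and intermediate values as partial equalisation, with gonads included in that average.

Our estimate should therefore track the actual whole-adult ratio closely, probably within roughly 5–10% given several hundred X-linked genes. The bootstrap intervals will indicate precision, and we expect no directional error large enough to change the interpretation.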